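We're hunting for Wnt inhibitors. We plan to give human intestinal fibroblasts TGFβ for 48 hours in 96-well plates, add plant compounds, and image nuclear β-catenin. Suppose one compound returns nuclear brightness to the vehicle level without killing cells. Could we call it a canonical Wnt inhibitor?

Your score responds to two things, protein supply and protein location, and a change in either gets credited to the one you care about. Ecologists face this with land cover scores that reflect both vegetation and agreement among maps, so a species in badly mapped country seems to shun most habitats.

A compound that merely prevents TGFβ from increasing the supply would look like a hit, with no Wnt activity to inhibit.

TGFβ can raise β-catenin across a fibroblast, nuclear and "active" forms included, without Wnt transcription. Findings vary between labs, so check your cells first. Calculate each cell's background-subtracted nuclear:cytoplasmic ratio, which APC knockdown raises but TGFβ can slightly lower. Then retest the compound in Wnt3a-stimulated cells and in APC-knockdown cells (which alone would miss ligand or receptor blockers), measuring AXIN2 as well, because the ratio can miss inhibitors that act on transcription.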